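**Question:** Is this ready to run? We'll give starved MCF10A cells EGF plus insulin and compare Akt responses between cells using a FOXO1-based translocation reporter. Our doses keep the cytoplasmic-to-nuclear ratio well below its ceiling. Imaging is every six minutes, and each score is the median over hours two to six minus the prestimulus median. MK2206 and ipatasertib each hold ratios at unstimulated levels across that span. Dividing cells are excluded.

**Best answer:** Saturation could hide differences between cells, but your doses leave headroom. The other thing to examine is the use of a proxy for one kinase after a sudden stimulus that turns on several, since the proxy may briefly reflect the others too. With your cells and growth factors, the reporter rises for roughly an hour even under Akt inhibition, probably through other kinases, so early scores overstate Akt.

For that to bias you, those frames would have to enter the score. Your baseline precedes the stimulus, and your window opens at two hours, when the transient is over. Two distinct inhibitors also establish that the signal in that window depends on Akt. Run it as written, and score hours two to six.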